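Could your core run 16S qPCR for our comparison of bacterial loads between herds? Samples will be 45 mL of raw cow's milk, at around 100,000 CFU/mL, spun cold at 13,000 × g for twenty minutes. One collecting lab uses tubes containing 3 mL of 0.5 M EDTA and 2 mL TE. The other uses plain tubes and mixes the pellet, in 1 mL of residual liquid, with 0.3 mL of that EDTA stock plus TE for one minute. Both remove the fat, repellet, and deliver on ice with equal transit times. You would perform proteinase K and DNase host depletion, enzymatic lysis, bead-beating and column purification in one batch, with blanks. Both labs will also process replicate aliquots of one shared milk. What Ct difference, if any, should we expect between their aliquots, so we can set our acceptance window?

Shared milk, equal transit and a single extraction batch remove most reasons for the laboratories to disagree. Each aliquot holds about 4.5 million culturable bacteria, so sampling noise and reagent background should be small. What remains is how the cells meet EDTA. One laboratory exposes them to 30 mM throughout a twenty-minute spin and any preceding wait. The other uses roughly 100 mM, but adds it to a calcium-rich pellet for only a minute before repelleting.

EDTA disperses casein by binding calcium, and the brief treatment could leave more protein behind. Would that protein matter before the column had a chance to remove it? Host depletion comes first and relies on proteinase K, so a clot of casein packed around the cells could interfere well ahead of purification. Ample chelator does not guarantee that such a clot dissolves in a minute.

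That explanation is unconfirmed, and it supplies no number. The penalty has been measured in raw milk extracted this way: brief treatment of the pellet yields only about a third to a quarter of the 16S signal obtained when EDTA goes in before the spin. The plain-tube aliquots should accordingly run about 1.6 to 2 cycles higher. The shared milk would expose the gap, but the estimate is too thinly supported to serve as a correction for every herd.

Both laboratories should add 45 mL of milk to 3 mL of 0.5 M EDTA and 2 mL TE before centrifuging, and set the acceptance window from shared replicates prepared that way. Otherwise, a severalfold difference between herds could reflect nothing more than who collected the milk.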